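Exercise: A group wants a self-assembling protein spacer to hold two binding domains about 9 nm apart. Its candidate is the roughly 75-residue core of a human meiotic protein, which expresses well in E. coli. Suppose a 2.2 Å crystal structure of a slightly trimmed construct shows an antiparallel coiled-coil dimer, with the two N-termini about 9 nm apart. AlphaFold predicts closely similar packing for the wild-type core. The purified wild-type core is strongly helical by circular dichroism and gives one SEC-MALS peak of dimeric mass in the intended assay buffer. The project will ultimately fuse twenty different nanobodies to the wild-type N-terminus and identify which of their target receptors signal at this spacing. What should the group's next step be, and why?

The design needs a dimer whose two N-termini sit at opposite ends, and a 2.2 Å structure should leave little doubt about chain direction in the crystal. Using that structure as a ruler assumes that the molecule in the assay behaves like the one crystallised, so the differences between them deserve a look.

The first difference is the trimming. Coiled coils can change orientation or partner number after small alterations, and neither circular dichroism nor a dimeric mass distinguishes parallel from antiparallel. Indeed, does anything measured in solution report length? A continuous helix of 75 residues spans about 11 nm. If each chain instead doubled back, two chains could form a four-helix bundle roughly half as long, with identical mass and nearly the same helicity. Both solution results would look just as they do now.

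The second difference is the environment. A crystal lattice can favour long helices packed side by side, and alternative helix packings are often close in energy. AlphaFold may choose the same regular arrangement without showing that it dominates in buffer. None of this establishes that the core folds back, but it leaves a real risk that only a shape measurement can settle. Fusions on a shorter spacer could still dimerise, bind and signal, so the error would pass unnoticed.

The group should next run SEC-SAXS on the wild-type core in assay buffer, comparing its maximum length and cross-sectional radius with those of the crystal model with the missing residues restored. It should build the panel only if they support a long, thin rod. I cannot tell which shape it will find, but I am confident that this measurement should come first.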